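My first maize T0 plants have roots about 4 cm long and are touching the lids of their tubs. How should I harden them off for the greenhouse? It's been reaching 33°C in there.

They're ready to pot, but give them 10 to 14 days somewhere cooler first, because 33°C and direct sun can dry out tissue culture leaves within hours.

1. Loosen the lids for two days in the culture room.
2. Rinse all the gel off the roots in lukewarm water, since leftover sugar encourages rot. Plant into labelled 8 to 10 cm pots of moist, free-draining compost.
3. Cover with a clear dome and keep at about 25°C, with 16 hours of light at 150 to 250 µmol/m²/s. Keep the compost damp but never waterlogged.
4. Open the vents after two or three days, and remove the dome by about day seven. If leaves roll, cover them for another day or two.
5. Once there's a new leaf, start half-strength feed and move them to the greenhouse in the evening. Use 50% shade for four or five days, and check the water twice daily.
6. When roots hold the compost together, move them into 10 to 15 litre pots and feed fully.

If you have no chamber, a shelf with grow lights will do. Avoid domes in greenhouse sun, as they overheat quickly.

Established plants cope with 33°C, though pollen suffers above about 35°C. Sow wild-type partners now and weekly for three weeks, because T0 tassels and silks often miss each other.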